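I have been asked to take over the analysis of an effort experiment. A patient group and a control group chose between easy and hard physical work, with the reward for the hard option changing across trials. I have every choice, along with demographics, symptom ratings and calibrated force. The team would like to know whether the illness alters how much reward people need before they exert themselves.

My instinct is to let random effects handle individual differences. But what about people who never choose easy? A normal distribution may represent them poorly, and they could be a quarter of the patients against under a tenth of controls. That would make patients seem keener at small rewards while hiding reluctance at large ones among the remainder. Findings vary between labs, so I have to see whether it happens here.

Before looking, I will fix the steps and name the full sample as primary. I will plot each person's choices by reward, flag always-hard and always-easy people separately, and compare their frequencies across groups with Fisher's exact test. Then I will run an identical mixed logistic model with and without them, including group, reward, their interaction, demographics, and participant intercepts and slopes. Each fit needs contrasts and confidence intervals at every reward and for high minus low.

Dropping people selects on the outcome, so the smaller sample cannot simply replace the larger. If the answers differ, I have two findings: how often each group is inflexible, and how flexible participants differ. I should also compare flagged and other participants on symptoms and force, allowing for diagnosis, without assuming that they are highly motivated.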